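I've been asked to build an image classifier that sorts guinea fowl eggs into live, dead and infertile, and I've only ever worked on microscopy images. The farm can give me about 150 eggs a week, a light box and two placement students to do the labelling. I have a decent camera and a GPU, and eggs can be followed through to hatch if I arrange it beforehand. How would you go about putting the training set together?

I'd take the labels from each egg's actual fate, because thick guinea fowl shells make candling calls unreliable, and early deaths look infertile. Arrange individual hatching bags and have the students open everything unhatched.

Collect about 1,000 numbered eggs over seven weeks, photographing at days 7, 10 and 14 in darkness, with the light sealed against the blunt end, fixed manual settings and three rotations. The shell can hide vessels, so expose for the air cell border: sharp suggests live, blurred suggests dead or infertile. Check from eggs that hatch whether, and from what day, this holds in guinea fowl.

Open apparently clear eggs at day 10, before decay hides early embryos, and sample the others at each age, since hatch failure doesn't tell you when an embryo died.

Dead eggs will be scarce, so ask for the farm's candling rejects too. Fine-tune a pretrained ResNet, keeping each egg's images together and holding out a whole week for testing. If dead and infertile remain inseparable, merge them as nonviable.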